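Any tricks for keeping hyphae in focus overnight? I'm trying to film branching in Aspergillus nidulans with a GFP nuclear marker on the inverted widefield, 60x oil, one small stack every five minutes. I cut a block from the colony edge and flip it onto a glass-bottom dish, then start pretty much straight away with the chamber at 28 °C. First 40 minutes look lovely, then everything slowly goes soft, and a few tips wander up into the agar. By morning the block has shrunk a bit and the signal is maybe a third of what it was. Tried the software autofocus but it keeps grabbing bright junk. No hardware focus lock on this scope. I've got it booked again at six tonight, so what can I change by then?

Your block is most likely drying and pulling the hyphae with it, with thermal drift adding to the trouble because you start straight away. Both are fixable by six.

- Start warming the chamber now, ideally three hours ahead, with the objective, oil and dish inside. Let the mounted sample settle on the stage for 45 to 60 minutes before setting focus.

- Cut a larger block, about 15 mm across and 5 mm thick. Put wet tissue around the inside rim, clear of the agar, and seal the lid with Parafilm. Less shrinkage should also keep more tips near the glass.

- Choose hyphae lying flat against the coverslip and mark several nearby positions if the stage is motorized, since some tips will always climb. Widen the stack to about 10 µm in 1 to 1.5 µm steps.

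- The fading is probably part defocus and part bleaching. Use 2 by 2 binning, cut the excitation to the least that shows nuclei, and close the shutter between exposures. In the morning, refocus and compare with an unimaged field. If that is much brighter, reduce the light further or image every ten minutes.

- Run autofocus on transmitted light, in a small region of older hyphae, with the search limited to a few microns. If it still jumps, turn it off and rely on the stack.

Stay for the first hour of imaging and watch a speck on the glass. If it blurs along with the hyphae, the microscope is still drifting, so check that the dish is clamped and allow more settling. If it stays sharp, the sample is moving. Refocus just before leaving.

If tips still escape, next time germinate conidia directly on the glass in liquid minimal medium, where germlings generally adhere and stay flatter. For tonight, a 40x dry objective is a good fallback, as it tolerates more drift and still shows nuclei and branches.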